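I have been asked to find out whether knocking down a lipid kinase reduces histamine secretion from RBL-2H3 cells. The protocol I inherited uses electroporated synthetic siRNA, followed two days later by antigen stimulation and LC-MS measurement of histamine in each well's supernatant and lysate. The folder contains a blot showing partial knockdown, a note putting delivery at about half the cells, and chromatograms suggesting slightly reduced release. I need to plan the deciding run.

Ordinarily I would assay everything that survives electroporation, but cells that missed the siRNA would release histamine normally and conceal much of any decrease. LC-MS cannot tell whose histamine it measures. I will co-electroporate an empty neomycin-resistance plasmid with both targeting and control siRNAs, allow 24 hours of recovery, then give 0.6 mg/ml G418 for 24 hours. That can make plasmid carriers approach 90% without delaying the experiment. I will double the input and compare equal live counts after washing. Since validation is sparse, I will check by blot that selection deepens knockdown.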